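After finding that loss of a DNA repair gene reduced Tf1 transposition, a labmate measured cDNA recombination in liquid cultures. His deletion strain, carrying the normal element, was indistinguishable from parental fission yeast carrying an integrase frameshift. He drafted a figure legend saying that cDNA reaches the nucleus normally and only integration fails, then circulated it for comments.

The match does not support his legend. His strain encodes integrase, and that protein helps cDNA recombine even without catalytic activity. Had integration alone failed, he should see around two-thirds of wild-type recombination. The frameshift, lacking the protein, gives somewhat less than half, so his strain falls roughly a third below expectation.

He should repeat the assay with several active-site mutants that make normal amounts of integrase but cannot integrate. Their mean recombinants per viable cell, relative to wild type, gives B. Measuring it matters because the expected value comes from few alleles. He should then divide his strain's relative frequency by B and judge the shortfall against allele and replicate variation.

If the gap holds, Gag and integrase immunoblots and a cDNA blot will help locate it. Normal blots would still leave nuclear import and recombination itself, the latter being quite plausible for a repair gene. A much steeper fall in transposition could indicate an additional integration defect. For now, the legend should say that the affected step is unresolved.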